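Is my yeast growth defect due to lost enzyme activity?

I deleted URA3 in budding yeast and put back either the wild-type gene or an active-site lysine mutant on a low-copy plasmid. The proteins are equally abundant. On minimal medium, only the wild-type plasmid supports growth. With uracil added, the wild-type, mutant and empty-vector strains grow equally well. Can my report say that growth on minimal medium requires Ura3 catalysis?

Yes. A failing active-site mutant is ambiguous when the phenotype might depend on another job of the protein, such as binding a partner, which the substitution could also damage. In that case you would inactivate the enzyme through several different mechanisms before concluding anything.

Your uracil plates settle this. Uracil supplies UMP, the product of Ura3, through salvage, and it restores growth even with no Ura3 protein present. The cells were therefore missing the product. Show all three strains on both media alongside the blot, and state your conclusion as planned.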